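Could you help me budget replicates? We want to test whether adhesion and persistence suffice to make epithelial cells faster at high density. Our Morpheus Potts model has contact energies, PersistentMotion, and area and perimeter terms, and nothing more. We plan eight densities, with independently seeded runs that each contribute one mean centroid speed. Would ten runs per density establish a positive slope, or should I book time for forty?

Many people would ask about pseudoreplication, but one value per independent run takes care of that. What all your runs do share is a definition of a cell that allows it to fall apart. Repetition averages away chance, whereas an error permitted by the rules returns every time.

Driven Potts cells can fragment and cross through cells that ought to stop them, which probably inflates speeds in dense fields. Forty runs could thus give you a narrow confidence interval around a slope of the wrong sign.

Book a pilot first, because requiring connected cells can change a positive slope to a negative one. Run all eight densities with and without ConnectivityConstraint, otherwise identically. Inspect individually coloured cells, record the fraction in more than one piece, allowing for periodic boundaries, and see whether persistence rises along with speed. Recalibrate if the constraint spoils the movement of isolated cells. Then choose your replicate number from the variation between constrained runs.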